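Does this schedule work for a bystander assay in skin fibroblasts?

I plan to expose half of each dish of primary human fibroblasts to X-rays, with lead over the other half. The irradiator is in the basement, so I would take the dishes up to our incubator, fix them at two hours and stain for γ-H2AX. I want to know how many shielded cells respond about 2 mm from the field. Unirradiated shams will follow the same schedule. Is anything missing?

Test the trip upstairs first. In confluent brain endothelial cultures 30 minutes after X-rays, moving dishes before fixation lowers γ-H2AX counts about 1.5–3 mm outside the field, relative to its border. Nobody has established whether fibroblasts at two hours behave likewise. Your shams cannot tell you, because they have no radiation-induced signal to lose.

In at least three independent runs, carry some dishes as planned and leave others motionless in the irradiator, fixing them there. Give each group its own shams, and match medium, temperature, pH and fixation time. Choose your distant band and an acceptable difference beforehand. Score the percentage of positive nuclei in that band blind, then subtract the matching sham value. Do not normalise to the border.

If both groups clearly exceed their shams and agree within your margin, carry the dishes the same way every time. If they differ, you have found a bias, though not its cause, so stop carrying or report it. With any other outcome, keep the dishes still and warm until they are fixed.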